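# When Ba2+ currents shrink from pulse to pulse, try a strong hyperpolarizing prepulse

A voltage-gated calcium channel can give steady currents in Ca2+ yet fade with each pulse in Ba2+, the usual stand-in for Ca2+. The CaV2 channel of the marine animal Trichoplax does this in whole-cell recordings from HEK-293T cells. Its Ca2+ currents are stable with 30 s rests at -100 mV, but its Ba2+ currents shrink. This distorts a current-voltage curve, because each response depends on its place in the series as well as on its voltage.

The natural response is to wait longer between sweeps or to suspect leftover Ca2+. However, the decay persists with 60 s rests and in a Ba2+-only bath. A 50 ms prepulse to -200 mV before every test step stops it, at both 30 s and 60 s intervals. The mechanism is unknown, and very slow recovery from inactivation is not excluded.

The prepulse also changes what you measure. Without it, at +10 mV and with 20 mM of either ion, the Ba2+ current starts at roughly four times the Ca2+ current. With it, the Ba2+ current holds steady at only about one and a half times the Ca2+ current. Which ratio reflects how well the two ions permeate isn't established.

The fix works in 20 mM Ba2+, with rat CaVβ1b and CaVα2δ1 subunits, a Mg2+-free bath and 0.5 mM internal EDTA. Whether it carries over to other channels, host cells or solutions isn't established. Trichoplax CaV2 currents in Ca2+ appear unaffected by the prepulse across test voltages, as do human CaV2.1 currents in either ion.

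If Ba2+ currents fade in a different preparation, repeat one fixed step, such as +10 mV, with and without the prepulse, and compare peak amplitude against pulse number. Start with a few cells, since -200 mV can damage seals, and adopt the prepulse if it removes the decline.

For Trichoplax CaV2 in Ba2+:

- Hold at -100 mV, with 30 s between sweeps.
- Step to -200 mV for 50 ms immediately before every test step. These are working settings, not established optima.
- Use the same prepulse for every ion and channel you compare.
- Report the prepulse alongside any Ba2+/Ca2+ ratio.

Ordinary steps are fine when all the currents you are comparing are already stable. For Trichoplax CaV2 in Ba2+ under these conditions, use the prepulse from the first sweep, and expect a steady current that is smaller than the initial Ba2+ current without it.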